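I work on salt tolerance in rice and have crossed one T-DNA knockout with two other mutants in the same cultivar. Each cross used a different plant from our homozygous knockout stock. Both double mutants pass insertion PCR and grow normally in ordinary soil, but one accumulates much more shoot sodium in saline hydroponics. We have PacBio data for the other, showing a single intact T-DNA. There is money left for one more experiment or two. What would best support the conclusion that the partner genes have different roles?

Spend it first on sequencing the high-sodium double. You used two parent plants, and they need not have carried the same DNA beside the insertion. Your PCR establishes that the T-DNA is there and the uninterrupted allele is gone, but it cannot count neighbouring genes. Extra copies of those could matter in salt and do nothing obvious in soil.

Write down which plant founded each cross, and extract DNA from the seed generation that went into hydroponics. Check that your existing data meet that standard too. Assemble the region independently for each double, and for the single if it is in the comparison.

Do not stop at clean borders, since a duplicated block may be far longer than a read. Calculate window depth divided by median genome depth, extending several hundred kilobases in both directions. Rice is diploid, so a plateau around 1.5 points to a duplication on one homologue and around 2 to both, against a baseline of 1. Split alignments show its ends and orientation.

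Should you find one, design a breakpoint assay and test individual seedlings from both doubles and the source packet. Sampling n at random finds a type of frequency p with probability 1 − (1 − p)^n. Fourteen give about 95% when p is 0.2.

Grow the source stock in saline solution as well, measuring sodium plant by plant, because pooling would conceal distinct groups. For the longer term, recreate the key double using an independent allele of the shared gene. See whether high sodium reappears, and whether it cosegregates with any variant in a cross.

This caution rests on one Arabidopsis locus, where the mixed stock was inferred from phenotypes, so it supplies no rate for rice. Your lines may well match. Until you look, describe the second as insertion-homozygous with unknown flanking structure.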